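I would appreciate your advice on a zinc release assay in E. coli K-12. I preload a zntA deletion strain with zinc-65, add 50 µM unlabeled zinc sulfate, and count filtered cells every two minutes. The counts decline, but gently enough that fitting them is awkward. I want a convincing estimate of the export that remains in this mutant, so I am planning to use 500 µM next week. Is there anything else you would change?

Your counts fall as exporters draw from a mixture of labeled and unlabeled zinc inside the cells. A chase approaching the inhibitory concentration can swell that pool or inhibit the cells, so tenfold more zinc might cut measured efflux by a third or more.

Measure this mutant's growth IC50 first. Test several doses, starting near a tenth of it and well above the tracer, with ICP-MS for total zinc before and after. Slower loss with soaring zinc means you should go lower. Evidence for the slowdown is narrow, so let those measurements decide.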